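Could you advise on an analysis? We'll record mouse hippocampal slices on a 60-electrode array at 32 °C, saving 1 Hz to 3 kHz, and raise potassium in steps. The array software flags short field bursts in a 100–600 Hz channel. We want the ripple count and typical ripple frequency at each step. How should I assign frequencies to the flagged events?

Your events are short and are chosen by a filter, and that combination admits outsiders. A few cycles of oscillation cover a broad range of frequencies, so the edge of a slower burst can be enough to raise a flag. Measured within the filter's range, it then looks as though it belongs.

Slices can generate gamma, and potassium may change its strength. I'd suspect that bursts near 80 Hz could swell your ripple count and drag the average down, mimicking a slowing of ripples.

Treat a flag as giving an event's time, with no guarantee that its frequency is within 100–600 Hz. Run a Stockwell transform on a second of the saved wideband signal around it, and read the spectrum at the burst's envelope maximum. After handling any line noise, look for a distinct peak from about 60 Hz to beyond 600 Hz. Count out-of-band events separately at every step, which will show whether your slices have the problem, and keep them out of the ripple averages.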